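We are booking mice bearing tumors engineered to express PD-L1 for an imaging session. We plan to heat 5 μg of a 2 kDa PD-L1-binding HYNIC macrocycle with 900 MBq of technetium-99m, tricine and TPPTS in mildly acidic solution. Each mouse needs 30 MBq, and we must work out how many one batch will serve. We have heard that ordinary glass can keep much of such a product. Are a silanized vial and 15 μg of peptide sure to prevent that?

No, although that is the right first attempt. At 5 μg, ordinary glass can retain more than four fifths of even a hydrophilic tracer, probably on a limited set of binding sites.

Start with activity A. With all counts corrected to the starting time, it divides into withdrawn activity W and vial residue V:

A = W + V, and recovery R = W/A.

Chromatography supplies the labeled fraction P of W and says nothing about V. After t hours, the number of doses is therefore:

N = A × R × P × 2^(−t/6)/30.

Ignoring decay and syringe losses, perfect labeling suggests 30 doses, but a recovery of one fifth would leave six.

To find R, label 5 and 15 μg in both ordinary and silanized vials, in duplicate, at your working volume and temperature. Count W and V.

The larger mass is 7.5 nmol, giving 900/7.5 = 120 GBq/μmol. That falls within the 100–300 GBq/μmol where this tracer's uptake in mouse tumors peaks, so leave the carrier in. Book the animals only after putting your measured R into the formula.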